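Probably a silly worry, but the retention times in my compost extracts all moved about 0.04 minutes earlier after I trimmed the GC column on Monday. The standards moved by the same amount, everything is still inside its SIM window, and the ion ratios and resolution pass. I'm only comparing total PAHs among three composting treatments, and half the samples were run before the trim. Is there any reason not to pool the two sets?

No, go ahead and pool them. A slightly shorter column gives slightly earlier peaks, and your matching standards, ion ratios and resolution show that identification is unaffected.

As you compile the results, there are just two routine things to confirm:

- The calibration checks should pass on both sides of the trim, particularly for the heavy PAHs, whose response can improve when dirty column is removed.
- Each treatment should ideally appear in both sets. If one was run entirely before the trim, reinjecting two or three of those extracts will show that run date isn't posing as a treatment effect.

Update the expected retention times, note the trim in the instrument log, and carry on with your comparison.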